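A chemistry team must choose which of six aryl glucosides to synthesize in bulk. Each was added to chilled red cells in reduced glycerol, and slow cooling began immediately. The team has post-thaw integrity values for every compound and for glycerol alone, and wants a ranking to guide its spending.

Before ranking, retest with 0, 5, 10 and 30 minutes of preincubation, at room temperature and on ice, across several doses.

Each score is additive integrity minus matched glycerol integrity, which represents protection minus added injury. Exposure shifts that balance and can reverse its sign. Thus 110 mM β-PMP-Glc helps after 5–10 warm minutes but costs 10–20 points with cold or skipped incubation. Halving the dose can also make the score negative, so rescaling cannot rescue the existing data.

Because other compounds' windows are unknown, rank each at its best reproducible condition.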